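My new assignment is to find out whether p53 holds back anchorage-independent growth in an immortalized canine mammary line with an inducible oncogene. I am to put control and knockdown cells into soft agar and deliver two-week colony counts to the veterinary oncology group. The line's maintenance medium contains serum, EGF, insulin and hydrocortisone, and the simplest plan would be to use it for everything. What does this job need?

I need conditions in which the controls have a chance to show restraint. Engineered human mammary cells with inducible HRAS make many colonies despite intact p53 when those three supplements are always present, and knockdown barely adds to them. Holding the supplements back for three days separates the lines, although that isn't proven better in a matched comparison. Mine are dog cells, so I should check whether this carries over.

I'll confirm knockdown by Western blot, wash one batch of each line, and divide each between two schedules. One gets supplements throughout. The other gets none in the agar layers or overlay until day three, when I'll supply 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone. Both get 10% serum in the cell layer and oncogene induction at plating.

Should neither schedule separate the lines, I'll examine p53 function, knockdown, induction and viability. Running the schedules in different weeks would mix in differences in batch and knockdown strength, so I'm plating all four groups in triplicate on one day.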